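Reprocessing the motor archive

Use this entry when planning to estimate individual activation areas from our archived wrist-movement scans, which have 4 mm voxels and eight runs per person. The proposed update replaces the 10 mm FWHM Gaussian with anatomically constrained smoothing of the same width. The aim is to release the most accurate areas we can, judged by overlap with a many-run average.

These voxels exceed typical cortical thickness, so the constrained smoother averages markedly fewer of them than a Gaussian of equal width.

1. Process each run unsmoothed and with both methods at 3, 6, 10 and 12 mm. At 6–12 mm, constrained smoothing beats the Gaussian but both lose to none on Dice overlap and absolute error, for uncorrected maps against an unsmoothed average containing the scored runs.
2. Build the reference from unscored runs, because shared noise may reward smoothing less.
3. Smooth white noise both ways on the subject's grid and compare gray-matter variance. This measures the actual noise reduction.
4. If the constrained variance is higher, narrow the Gaussian to match and rescore, since weaker averaging might be behind part of the improvement.

Is this sure to isolate the effect of anatomy? No. Scanner data have spatially correlated noise, making the match inexact, and it is still unknown whether the advantage survives matching.

Release constrained maps only if they beat both the matched Gaussian and no smoothing. Otherwise, release whichever of those overlaps the reference better.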